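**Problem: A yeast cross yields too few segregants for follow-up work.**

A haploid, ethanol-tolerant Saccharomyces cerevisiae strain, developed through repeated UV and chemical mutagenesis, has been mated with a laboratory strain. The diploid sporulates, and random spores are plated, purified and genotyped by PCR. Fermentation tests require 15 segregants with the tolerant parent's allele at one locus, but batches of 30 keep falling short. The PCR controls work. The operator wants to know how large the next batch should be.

**Likely cause:** A batch of 30 assumes that half the recovered segregants carry the allele, and leaves no margin even then. Meiosis may distribute the alleles equally, but you only genotype spores that germinate and survive purification. Mutagenized parents often carry translocations or harmful mutations, which can make linked alleles scarce among survivors. More careful random picking will not correct this.

**Remedy:**

1. Review both pedigrees. With mutagenesis or a known rearrangement on either side, treat 1:1 as unverified.

2. Measure the carrier fraction, p, among unselected viable progeny of these same parents. This step matters most. Pool earlier batches if they were unselected, or type 50–100 new isolates. If you cannot do either, budget for a pessimistic fraction and keep spare spores frozen.

3. Leave out any counts made after screening for ethanol tolerance. An allele can be enriched among the best performers while remaining uncommon overall.

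4. Calculate the batch size. For k carriers, you need k/p isolates on average. For about 95% assurance, use the smallest n satisfying np − 1.645√(np(1−p)) ≥ k − 0.5. If p were 0.30, then 15 carriers would require 50 isolates on average and 70 for assurance.

5. Repeat with the lower confidence limit of p for a cautious budget, then divide by the fraction of picks that become established cultures. A limit of 0.20 gives 107 isolates, or 143 picks at 75% establishment.

6. Plate sparsely on nonselective medium, allow time for slow colonies to appear, and pick every colony on each plate used. Choosing large colonies can add a further bias.

7. Genotype alongside both parents, and compare the observed fraction and its binomial interval with your planning value.

**Limits:** A skewed count does not prove that rearrangements killed spores. Other parental pairs may be skewed differently or not at all, so do not borrow their fractions.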